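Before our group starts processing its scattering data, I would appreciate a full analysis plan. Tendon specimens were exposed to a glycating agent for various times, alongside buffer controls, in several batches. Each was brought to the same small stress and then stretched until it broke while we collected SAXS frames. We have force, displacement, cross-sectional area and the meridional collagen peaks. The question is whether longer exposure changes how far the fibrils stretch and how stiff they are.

The decision that matters most comes before any normalisation. Fibril strain is normally (D − D₀)/D₀, where D₀ is the period at pre-stress, but glycation can move D₀ itself. Methylglyoxal can shorten it by 1–2 nm, against a native extension to yield of roughly 2–2.5 nm. Two groups can therefore arrive at the same period with strains differing almost twofold.

1. Estimate D₀ for each exposure time and compare it with the controls. If the shifts are negligible relative to control extension to yield, ordinary strain will serve.

2. If they are not, graph stress against absolute D for each specimen. Using D − D₀ would preserve the offset, while applying the control baseline to everything would give negative strains to treated fibrils under tension.

3. Mark tissue yield with a 0.2% strain offset and compare D at that point. Look at the peaks, which widen after yield and can divide into loaded and relaxing populations in treated specimens. A divided peak needs two Gaussians.

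4. For each exposure, work out Δextension = ΔD_yield − ΔD₀, taking every difference as treated minus control. Attach a confidence interval to each term and show percentage strain beside them. Say that fibrils attain a longer period only when ΔD_yield bears that out.

5. Convert tissue stress to fibril stress by dividing by the fibril area fraction, about 0.74 in rat-tail tendon. This assumes negligible load in the matrix. Report stiffness as the greatest slope of smoothed fibril stress against D, in MPa/nm. Multiplying by D₀ gives a modulus, which brings back a small baseline effect.

6. Put batch into every group comparison, because stresses can vary between batches by about a third.

When interpreting the results, remember that matching periods do not prove matching molecular strain. Evidence for the size of the shortening is also sparse and comes from doses far above physiological levels, so rely on what step 1 shows in your material.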